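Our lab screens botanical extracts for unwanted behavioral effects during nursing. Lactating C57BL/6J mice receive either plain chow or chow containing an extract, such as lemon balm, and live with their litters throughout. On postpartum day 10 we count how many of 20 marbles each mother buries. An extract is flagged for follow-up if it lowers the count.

1. Move the pups to a warm nest in another room 30 minutes before testing. Dams with pups bury about one marble, even in a fresh cage, so every extract would escape being flagged.
2. Confirm that separated controls bury well above that level, because only then can a decrease appear.
3. Establish baselines and doses in lactating mice, because a treatment that leaves virgins unaffected can still suppress burying in dams.
4. Pilot untreated dams with and without pups before your first screen, because the supporting evidence is thin and does not cover extracts.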